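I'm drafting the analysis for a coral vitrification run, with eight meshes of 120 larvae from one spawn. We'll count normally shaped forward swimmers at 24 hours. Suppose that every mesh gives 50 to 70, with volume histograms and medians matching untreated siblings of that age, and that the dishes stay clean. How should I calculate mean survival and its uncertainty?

Any average of these proportions assumes one swimmer per original animal, which fails if treatment leaves several live pieces of each. Vitrified coral larvae can apparently split like that and make survival look better than it is.

But pieces must be smaller than the larva they came from, so appreciable splitting would pull the volume distribution down. In your scenario it matches the controls, which is just the condition for reading swimmers as surviving larvae.

Go ahead with the standard analysis. Divide each mesh's count by 120, average the eight proportions, and calculate a confidence interval from the variation among meshes. Report that as 24-hour survival for this spawn.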